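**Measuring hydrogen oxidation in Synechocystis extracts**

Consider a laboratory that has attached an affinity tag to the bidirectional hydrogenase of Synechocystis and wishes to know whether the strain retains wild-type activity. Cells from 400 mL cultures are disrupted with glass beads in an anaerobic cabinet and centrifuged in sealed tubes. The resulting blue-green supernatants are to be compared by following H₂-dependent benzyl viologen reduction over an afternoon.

The telling detail is that these supernatants still contain the cells' small molecules and have received no thiol. Such material can stop reducing dye in about half an hour, even in the cabinet. Desalting followed by reduced glutathione can roughly double the maximum rate and preserve much of it beyond two hours. The first two steps therefore matter most, and all are performed anoxically.

1. **Desalt.** Condition a 5 mL column with 25 mL of 50 mM phosphate, pH 6.8, plus 10% glycerol. Apply 0.5 mL of supernatant and recover the protein in about 2.5 mL.
2. **Supply thiol.** Determine protein in the eluate, then bring it to 0.5 mg/mL and 2.5 mM reduced glutathione. Prepare the stock fresh, since the oxidized form inhibits. Reserve 10 mM, which prolongs the lag, for partially rescuing air-exposed samples.
3. **Start the reaction.** Combine one part extract with ten parts H₂-equilibrated buffer at 30°C, with benzyl viologen at 1 mM final. Test whether maintaining 2.5 mM glutathione in this mixture improves stability.
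4. **Record and calibrate.** Follow 545 nm for about 200 minutes, using less protein if absorbance leaves the linear range. Calibrate in the same vessel with viologen reduced by titanium(III) citrate.
5. **Calculate.** To allow for lags, fit the first half hour, the steepest half hour and minutes 120–150. Specific activity in µmol H₂/min/mg is sV/(2am), where s is blank-corrected slope per minute, V is assay volume in mL, a is absorbance per mM and m is mg protein assayed.
6. **Run controls.** Verify that glutathione alone and hydrogenase-free extract produce no color. Test the latter for bleaching of prereduced dye.

The results are net rates and need not reflect substrate saturation. Because the mechanism is unsettled and preparations vary, confirm the gain by dividing one extract among no treatment, desalting only and both treatments.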